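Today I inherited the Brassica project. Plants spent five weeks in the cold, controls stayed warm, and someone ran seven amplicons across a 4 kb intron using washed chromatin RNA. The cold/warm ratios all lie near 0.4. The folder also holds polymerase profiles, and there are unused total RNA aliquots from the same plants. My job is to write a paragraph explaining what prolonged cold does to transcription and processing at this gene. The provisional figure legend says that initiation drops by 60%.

Copying that legend could blame initiation for signal actually lost through faster splicing. Flatness argues against a splicing change only if the underlying profile slopes. Lariats that stay on chromatin and decay slowly from their 5' ends could fill in the low 3' end. I would doubt that in a long mammalian intron, but I cannot dismiss it in Brassica.

So I need those aliquots tiled, and I need a model that counts lariats: S(x) = F × [(L − x)/v + 1/ks + f × x/kd]. I am using x for position, L for length, F for productive initiation, ks for processing rate, and v and kd for elongation and lariat degradation in kb per minute. The lariat fraction f is 1 for total RNA and free for chromatin.

My first plot must be warm total RNA, calibrated across amplicons, or I could get the answer backward. If it climbs toward the 3' end, kd is below v, and a climbing cold/warm total RNA ratio suggests faster processing. If it drops, kd exceeds v, and that climbing ratio suggests slower splicing. Slower polymerase would make the ratio drop in both cases. Initiation alone would keep it flat.

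I can get the speed change from the fold change in termination-window over gene-body reads, provided termination dwell time holds steady. Then I will fit both ratio profiles with their replicate errors for one f and the changes in F and ks. A single harvest means one initiation change will do. I will look at the posteriors and rerun with other plausible baselines.

Retention has not been measured directly, so I want my own check. I will fit total RNA alone, set f = 0, and see whether it predicts a chromatin decline that we lack. I also need spliced/unspliced ratios, with warm and cold half-lives, because stabler mRNA raises that ratio too.

Five weeks makes steady state plausible. I must still check for intronic termination and try slower lariat degradation as a rival explanation. My paragraph will be firmer about direction than size.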